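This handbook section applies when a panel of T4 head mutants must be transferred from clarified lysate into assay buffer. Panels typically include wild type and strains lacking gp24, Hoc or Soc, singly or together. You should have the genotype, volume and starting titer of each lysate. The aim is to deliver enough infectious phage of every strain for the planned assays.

1. Flag strains lacking both gp24 and Hoc, because hollow-fiber processing can inactivate them under conditions that wild type tolerates.
2. Exchange these by gravity on Sepharose 4B in assay buffer, collecting the void-volume peak. This avoids pumping, although it dilutes.
3. Before any filtration, pilot an aliquot beside wild type and an unpumped control, because evidence is sparse and no safe pressure is known.
4. Divide output titer × volume by input titer × volume, because concentration masks losses.
5. Scale up only after repeated pilots yield enough, since wild-type recovery does not transfer.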